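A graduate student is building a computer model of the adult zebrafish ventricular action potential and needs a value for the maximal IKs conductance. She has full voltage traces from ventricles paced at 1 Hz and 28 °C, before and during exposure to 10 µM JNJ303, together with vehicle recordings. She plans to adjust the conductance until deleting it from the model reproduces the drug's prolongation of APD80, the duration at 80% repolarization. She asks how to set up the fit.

The fit assumes that the added duration comes from lost IKs, so derive what that loss predicts.

Voltage follows dV/dt = −I/C, where I is net outward current and C is capacitance. Falling through ΔV therefore takes about CΔV/I. Removing a current i adds a delay of CΔV × [1/(I − i) − 1/I].

First, the delay appears where i matters, which for IKs is phase 3. Since APD80 = APD25 + (APD80 − APD25), with APD25 measured at 25% repolarization, the bracketed term should grow beyond vehicle drift, and APD25/APD80 should fall.

Second, the delay grows as I shrinks. Prolongation should therefore increase during stable IKr block, established with 10 µM E4031 for 30 minutes and then maintained.

Third, the drug must actually remove i. JNJ303's IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, so 10 µM removes little. Its delay arises early and does not detectably grow under E4031.

The proposed fit would thus turn a probable off-target effect into IKs conductance. She should collect chromanol 293B data, verify these three predictions, and fit using the fractional block measured on zebrafish channels.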